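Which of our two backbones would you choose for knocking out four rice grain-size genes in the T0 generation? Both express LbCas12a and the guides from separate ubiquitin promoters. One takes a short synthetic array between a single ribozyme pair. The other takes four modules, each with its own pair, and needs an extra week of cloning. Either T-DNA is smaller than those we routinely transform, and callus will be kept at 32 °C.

The common objection to the longer insert is size, but you're within your normal range.

What matters more is whether apparently duplicated functions can safely be dropped. Parts that look superfluous in a diagram sometimes contribute a great deal, and the only way to know is to measure the complete system with and without them.

In your case the internal ribozymes look superfluous because Cas12a can release guides itself. In stable rice, however, the short array can make fully biallelic lines a minority. Saving a week could cost you another transformation or a generation of segregation.

Take the second backbone. Ribozymes around every crRNA, combined with a dedicated Pol II cassette, can bring biallelic editing close to 100% at all four sites. Clone each guide as hammerhead-crRNA-HDV and join the modules by Golden Gate. Don't later merge them onto the nuclease transcript, because the ribozymes alone aren't enough.

We don't know the reason, and the ranking hasn't held in every lab, so sequence your regenerants and count those biallelic everywhere. Before retiring the short backbone, compare the two with the same spacers in at least 30 independent lines each.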